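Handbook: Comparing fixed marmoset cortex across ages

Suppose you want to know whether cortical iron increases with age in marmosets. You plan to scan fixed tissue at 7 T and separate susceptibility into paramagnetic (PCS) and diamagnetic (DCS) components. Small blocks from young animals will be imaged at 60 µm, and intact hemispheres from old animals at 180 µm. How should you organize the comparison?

Comparing these maps directly would confound age with voxel size. In fixed amyloid-model mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises PCS and lowers |DCS| in unchanged tissue. For marmosets, 7 T and directly acquired coarse scans, treat this as a risk to check.

1. Save the complex raw data, because the check starts from k-space.
2. Crop the 60 µm k-space to give 120 and 180 µm voxels at a fixed field of view. This varies resolution while holding the tissue constant.
3. Repeat unwrapping, background removal, inversion and decomposition at each size, since averaging finished maps skips these stages.
4. Measure mean PCS and |DCS| in identical regions, omitting prominent vessels and artifacts that could distort the means. Rising PCS with falling |DCS| reveals the shift, while stable values mean it matters little over this range.
5. Compare ages at 180 µm through one pipeline to remove the size mismatch. Base any claim about aging on that comparison, and use an iron assay before calling a PCS difference iron.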